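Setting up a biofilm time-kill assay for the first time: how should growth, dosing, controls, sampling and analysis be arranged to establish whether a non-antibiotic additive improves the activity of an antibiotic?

Use four arms: vehicle, additive, antibiotic and combination, with separate wells for each time point because sampling is destructive. Inoculate plates or coupons at about 10^6 CFU/mL, grow for 24 hours, rinse, and add treatments in fresh medium. Run triplicate wells on at least three days.

Choose doses in a pilot. Try the antibiotic at 1, 10 and 100 times the MIC and pick one giving about a log of killing, leaving room for improvement. Use an additive concentration that does little alone. Match solvent and pH, and include sterile wells.

Sample at 0, 4, 8 and 24 hours. Rinse, recover the biofilm by scraping or five minutes of bath sonication with vortexing, wash out the drug and plate serial dilutions. Count the supernatant too, since detachment can masquerade as killing, and check microscopically that clumps break up equally across arms. Each clump gives one colony, so a matrix-degrading additive can raise counts and mask killing, especially with staphylococci. Higher counts with additive alone than with vehicle are a clue. If clumping differs, disperse all arms further until they match before concluding there's no benefit.

Plot log CFU per well against time, showing the detection limit. Average wells within each day, then compare the combination with antibiotic alone at a preselected time, reporting the difference and confidence interval. An ANOVA with an antibiotic by additive interaction, blocked by day, tests whether the effect exceeds their summed log reductions. Synergy conventionally means at least 2 logs below the better single agent at 24 hours, while smaller reproducible gains count as enhancement.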